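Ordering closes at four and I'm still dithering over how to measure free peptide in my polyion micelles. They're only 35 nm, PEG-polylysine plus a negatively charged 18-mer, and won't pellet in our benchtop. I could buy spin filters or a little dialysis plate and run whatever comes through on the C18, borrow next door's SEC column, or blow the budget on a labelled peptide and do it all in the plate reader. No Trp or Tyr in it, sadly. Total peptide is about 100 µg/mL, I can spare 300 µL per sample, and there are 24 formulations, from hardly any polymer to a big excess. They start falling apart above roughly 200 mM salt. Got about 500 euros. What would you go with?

I'd order the spin filters and run the filtrate on your C18 at 214 nm, where the backbone absorbs without Trp or Tyr. Get 0.5 mL regenerated cellulose units with a 30 kDa cutoff, which should pass a roughly 2 kDa peptide and hold back the micelles. A 100 kDa membrane is more likely to leak small polymer-peptide complexes. Buy about 50 to cover controls and repeats, at roughly 250 to 350 euros.

Rinse each with formulation buffer, spin it out thoroughly, load your 300 µL and spin at about 2,000 g in short bursts until only 60 to 75 µL has passed, so you disturb the equilibrium as little as possible. Inject 40 µL from a low-volume insert, using a water/acetonitrile gradient with 0.1% TFA. Expect to quantify down to around 1 to 2 µg/mL, or 1 to 2% free, so the polymer-rich samples may simply be below your limit. Don't dilute, acidify or add salt before filtering.

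Before committing all 24, filter peptide alone at 5, 20 and 100 µg/mL in the same buffer, looking for about 90% of the starting concentration. If it's low, spin a first small portion, discard it and collect a second. Also spike some filtrate from polymer alone to check that nothing leaking through affects the peak. Your biggest polymer excess is a useful check too, since free peptide rising again there suggests complexes are getting through.

Run a blank after your top standard, as acidic peptides can linger in the HPLC. If washing doesn't cure it, try adding a polycation such as protamine at 75 µg/mL to all standards and collected filtrates. It may not suit your peptide, so check for clear solutions, separate peaks and a clean protamine-only blank afterwards.

Equilibrium dialysis is my fallback if the filters hold back peptide, so keep the remaining money for that. It needs a generous cutoff and at least overnight, and charge effects can skew it at low salt. I'd skip SEC, because it dilutes the micelles and the salt needed to stop polylysine sticking would break them. A label would eat your budget and could change the binding, so it only pays off for hundreds of samples.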